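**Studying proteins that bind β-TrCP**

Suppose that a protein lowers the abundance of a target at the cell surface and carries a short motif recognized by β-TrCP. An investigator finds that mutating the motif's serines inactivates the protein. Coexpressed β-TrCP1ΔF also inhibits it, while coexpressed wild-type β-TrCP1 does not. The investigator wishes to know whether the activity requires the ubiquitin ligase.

Such results arise whenever an activity needs an accessible motif. The ΔF fragment binds the site without engaging the rest of the ligase, and mutation abolishes the site altogether. Either can exclude other partners. An inert wild-type control leaves this possibility open, because its occupancy is unknown.

Ligase dependence therefore needs its own experiment. Knock out both β-TrCP paralogs and prepare an add-back line. In these and parental cells, calculate the following for the normal protein and the mutant:

R = target signal with protein / target signal without protein

When knockout moves the normal protein's R to the mutant's value and add-back returns it, the motif-dependent activity requires the ligase in those cells. When the normal protein remains more active, a ligase-independent role is supported.

Knockdown is weaker because it is incomplete. For HIV-1 Vpu acting on tetherin, siRNA can leave activity standing, whereas knockout can eliminate nearly everything the motif contributes. The literature on this single example is divided, so establish the result in each cell type you use.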